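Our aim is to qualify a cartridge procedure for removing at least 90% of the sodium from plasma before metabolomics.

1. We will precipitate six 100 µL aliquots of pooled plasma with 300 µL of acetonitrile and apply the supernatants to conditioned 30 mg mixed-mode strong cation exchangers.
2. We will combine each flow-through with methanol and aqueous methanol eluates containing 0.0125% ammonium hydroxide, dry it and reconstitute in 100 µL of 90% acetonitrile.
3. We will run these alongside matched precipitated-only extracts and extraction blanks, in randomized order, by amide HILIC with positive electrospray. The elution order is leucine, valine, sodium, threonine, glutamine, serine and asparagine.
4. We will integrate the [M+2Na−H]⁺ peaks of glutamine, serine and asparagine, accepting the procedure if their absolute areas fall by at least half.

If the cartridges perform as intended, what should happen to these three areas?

Each 100 µL of plasma brings about 14 µmol of sodium, and a 30 mg exchanger holds up to roughly 30 µmol of charge. The dilute ammonia supplies only a few micromoles per milliliter, so I would not expect it to strip much sodium back off. The intended removal looks plausible. Even so, 90% removal leaves up to 14 mM in the reconstituted sample, against about 0.6 mM glutamine and less of the other two. Sodium would still be in large excess.

What matters for the adducts, though, is the sodium reaching the spray at the same moment as each amino acid. All three elute after sodium, with threonine in between, so they meet its tail together with background from solvents and glassware. A 2 µL injection of untreated extract could carry a few hundred nanomoles, which probably overloads the sites that retain it. An overloaded peak typically spreads forward as the load grows, while its tail stays in nearly the same place. Removing most of the sodium would then shrink the front and move the apex later, toward these amino acids, with little change in the sodium they actually encounter. Limited salt solubility in 90% acetonitrile could narrow the difference further by lowering sodium in the untreated extracts.

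I wondered whether needing two sodium ions would make these adducts especially sensitive to removal. That helps only if sodium falls at their retention times. Absolute area also depends on overall ionization, so relief from suppression could increase it. Conversely, losing half of each amino acid on the cartridge could satisfy the criterion with no sodium removed. Randomization deals with drift and blanks reveal contamination, but neither separates these effects.

I therefore expect that the three areas could stay similar or even rise with cartridges that work perfectly. I am unsure of the direction, but confident that halving is not a sound test of 90% removal.

I would replace step 4 with direct sodium measurement by flame photometry or ICP, comparing treated and precipitated-only extracts and requiring no more than 10% to remain. For that measurement, I would dissolve the dried residues in water so that undissolved salt is not counted as removed.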